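Vessel-tracing software is meant to count branches automatically. Trained on chick membrane and eye photographs, it can report many false junctions within thick vessels in fluorescent skin images, possibly because it has never learned such widths. A calibration imposes its source's features on whatever comes next.

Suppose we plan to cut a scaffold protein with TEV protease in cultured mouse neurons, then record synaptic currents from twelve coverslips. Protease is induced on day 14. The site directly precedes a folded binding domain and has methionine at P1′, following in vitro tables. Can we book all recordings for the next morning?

This timetable is calibrated on other material too. The tables stand in for the training photographs, and the crowded site for the thick vessel. Cleavage may be much slower than forecast, making an intact scaffold look like a dispensable one.

In HeLa cells, a site adjoining a folded domain can stay mostly uncut overnight, probably through hindered access, and methionine nearly abolishes cleavage. For neurons this is a suspicion, to be settled before booking.

1. Restore glycine and add about ten residues of charged spacer after the site, which in HeLa reporters gives almost full cleavage and preserves the fragment.
2. Blot pilot cultures at several protease levels and times.
3. Book recordings for a time when the full-length band has essentially disappeared.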